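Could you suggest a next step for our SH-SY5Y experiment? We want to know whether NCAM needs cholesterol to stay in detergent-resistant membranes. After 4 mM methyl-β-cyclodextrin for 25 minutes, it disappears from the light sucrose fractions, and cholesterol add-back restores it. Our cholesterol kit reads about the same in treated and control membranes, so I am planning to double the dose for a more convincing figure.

This pattern can arise when cyclodextrin pulls out phosphatidylcholine and sphingolipids, and added cholesterol compensates by restoring membrane order. A bulk assay can also miss cholesterol lost only at the surface. Neither your kit nor the rescue identifies what left.

Keep your dose. Because findings vary between laboratories, measure all three lipid classes in your own vehicle, treated, add-back and time-matched recovery membranes. Normalize to protein and calculate each loss as 1 − treated/vehicle. If other lipids fall, call NCAM flotation cyclodextrin-sensitive and reversed by cholesterol loading, then test cholesterol separately by reducing its synthesis.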